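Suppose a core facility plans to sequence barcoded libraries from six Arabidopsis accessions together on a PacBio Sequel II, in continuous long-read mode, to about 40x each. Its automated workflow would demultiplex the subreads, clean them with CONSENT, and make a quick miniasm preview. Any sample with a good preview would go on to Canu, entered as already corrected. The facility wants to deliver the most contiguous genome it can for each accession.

**1. What should the facility expect from the Canu stage?**

It should expect short, incomplete assemblies. With noisy Arabidopsis PacBio reads at this depth, using CONSENT in place of Canu's correction reduces NGA50 more than tenfold and loses around a third of the sequence. Pooling barcoded libraries still yields that kind of read for each accession.

**2. Why does a good preview offer no protection?**

Miniasm handles CONSENT output much better than Canu does, so a sample can pass and still assemble badly at the next stage. The preview may not even be miniasm's best. Many correctors fragment its Arabidopsis assemblies, although this is unsettled for CONSENT itself.

**3. How should the workflow be wired?**

Branch immediately after demultiplexing. Send each accession's uncorrected subreads to Canu with its built-in correction enabled. On the miniasm branch, run both correction followed by assembly and raw assembly followed by polishing, which is needed because miniasm carries read errors into its contigs. Score all three for contiguity and base accuracy, and deliver the best full-length assembly for each accession.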